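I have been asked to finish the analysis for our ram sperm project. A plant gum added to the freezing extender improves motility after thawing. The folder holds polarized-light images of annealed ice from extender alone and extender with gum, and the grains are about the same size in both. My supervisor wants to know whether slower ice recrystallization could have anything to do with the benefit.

Images like these come from freezing drops of solution with the sperm left out. Our straws contain sperm, and an additive that looks inactive alone can inhibit recrystallization once cells are present. That evidence is narrow, so I must check it for this gum.

I'll repeat both groups alongside washed sperm in extender, with and without gum, matching our straw density and using three independent replicates. For each pair, I'll divide mean largest grain size with gum by that without. If the sperm pair's ratio falls clearly below both one and the sperm-free ratio, inhibition remains a possible contributor.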